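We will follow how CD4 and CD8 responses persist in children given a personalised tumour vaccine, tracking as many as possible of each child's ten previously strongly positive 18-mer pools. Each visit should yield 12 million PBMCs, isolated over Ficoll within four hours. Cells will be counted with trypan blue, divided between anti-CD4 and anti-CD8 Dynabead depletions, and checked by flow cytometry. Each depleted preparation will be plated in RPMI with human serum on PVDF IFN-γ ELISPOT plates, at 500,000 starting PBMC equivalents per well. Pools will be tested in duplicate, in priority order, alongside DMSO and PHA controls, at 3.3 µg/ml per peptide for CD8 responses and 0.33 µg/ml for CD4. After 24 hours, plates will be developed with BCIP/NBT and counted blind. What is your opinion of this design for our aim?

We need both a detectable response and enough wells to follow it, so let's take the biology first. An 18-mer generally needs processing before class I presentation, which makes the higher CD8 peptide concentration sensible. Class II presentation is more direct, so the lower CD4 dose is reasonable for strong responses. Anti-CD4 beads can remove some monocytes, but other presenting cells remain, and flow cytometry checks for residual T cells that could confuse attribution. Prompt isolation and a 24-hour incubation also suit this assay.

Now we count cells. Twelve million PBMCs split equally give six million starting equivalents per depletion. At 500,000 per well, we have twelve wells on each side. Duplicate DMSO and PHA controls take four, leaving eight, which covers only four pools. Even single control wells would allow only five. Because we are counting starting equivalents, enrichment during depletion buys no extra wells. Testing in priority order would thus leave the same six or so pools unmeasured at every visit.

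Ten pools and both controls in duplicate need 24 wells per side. If we changed nothing, we would get tidy curves for four pools and blame the gaps on small blood samples. Should those four fade while others persist, we might also conclude that a child had lost the vaccine response. Yet the shortage comes from the design, which throws away half the CD4 cells and half the CD8 cells on beads.

Can one separation supply both assays? The unbound fraction from anti-CD8 beads is already our CD4 preparation, so everything depends on the bound cells. Principles alone cannot tell us whether they will respond to 18-mers without added presenting cells. Limited experimental evidence suggests that at 3.3 µg/ml they do, beads attached, giving roughly the same counts as CD4-depleted PBMCs. The reverse separation risks losing much of the CD4 signal. Equivalence near the detection limit is uncertain, and we should compare the two CD8 preparations in a known responder before the first visit.

Our plan should be to rock all twelve million PBMCs with anti-CD8 beads for 20 minutes at 4°C, separate them and resuspend each fraction in 2.4 ml. Washed bound cells get 3.3 µg/ml peptide and unbound cells get 0.33 µg/ml. At 100 µl per well, we have 24 wells per side, with the priority order covering any shortfall.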